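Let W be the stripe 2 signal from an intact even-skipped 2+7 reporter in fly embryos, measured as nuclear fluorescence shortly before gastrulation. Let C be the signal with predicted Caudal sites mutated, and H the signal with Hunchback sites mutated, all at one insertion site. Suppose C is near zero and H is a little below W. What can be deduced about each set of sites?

Silence follows either from losing activation or from releasing repression, so C cannot distinguish them. A blocked repressor contributes little repression, so H cannot exclude one.

Now mutate both sets at the same insertion site, giving D. A released repressor can silence only while its sites remain, so blocking predicts D > C. An ordinary repressor can give that too, so also require H ≤ W.

This reporter meets both conditions: stripe 2 returns, because the Caudal-site sequences block Hunchback repression. Therefore measure D, and assign roles from all four values.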